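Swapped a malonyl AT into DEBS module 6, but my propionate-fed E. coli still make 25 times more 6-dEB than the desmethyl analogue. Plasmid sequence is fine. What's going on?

My best bet is extender supply. Propionate feeding with propionyl-CoA carboxylase builds up methylmalonyl-CoA while malonyl-CoA stays scarce, so even a sound malonyl AT can give mostly 6-dEB. The rest of module 6 may also favour its natural methylated substrate, but one feeding condition can't separate selectivity from supply.

Before judging the domain, add Rhizobium trifolii matC (malonate importer) and matB (malonyl-CoA ligase), since malonate alone does little. Feed 20 mM neutralised sodium malonate at induction with your usual propionate. Compare hosts with and without matBC, each with and without malonate, checking that desmethyl titre itself rises. The ratio can shift a hundredfold or more, though domains may differ and titres may stay low.

Meanwhile, exclude a surviving wild-type DEBS3 copy. Run PCR specific for the native AT6 on the production culture, and retransform a clean host if it is positive. Also compare against an extract from unmodified DEBS. Acetate starter incorporation gives an analogue with the same mass as yours, so your minor peak may not come from the swap.

If the ratio shifts, keep tuning the feed and carboxylase expression. Titrate malonate, then try a third and a tenth of your propionate dose. Don't eliminate propionate, since the starter and the other five modules depend on it. If the ratio barely moves, confirm by LC-MS that malonyl-CoA rose. Only then rebuild with different junctions or another donor, such as the AT from rapamycin module 2 if you haven't used it already.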